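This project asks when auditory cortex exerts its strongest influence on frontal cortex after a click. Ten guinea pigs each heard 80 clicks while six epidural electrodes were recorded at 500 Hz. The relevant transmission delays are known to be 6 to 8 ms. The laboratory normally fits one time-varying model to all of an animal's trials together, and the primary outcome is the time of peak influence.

We will fit all trials jointly as usual, using a General Linear Kalman Filter with four lags and both adaptation constants at 0.02. Joint fitting with such constants risks overfitting and missing the driver at around 1000 Hz and above, where many lags are needed. Our recordings are at 500 Hz, and four lags cover the known delays. Fitting clicks separately would postpone the very peak we want to time. We will read latency from squared partial directed coherence, with routine checks against physiology and adjacent settings.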